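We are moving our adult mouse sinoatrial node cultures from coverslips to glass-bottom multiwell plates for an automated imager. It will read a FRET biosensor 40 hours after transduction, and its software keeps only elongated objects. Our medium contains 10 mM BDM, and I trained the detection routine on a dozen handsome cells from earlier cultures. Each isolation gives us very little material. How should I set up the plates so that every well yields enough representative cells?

Change the supplement before tuning the software. Across a well, cells in BDM shorten and round up by 40 hours, as they would without an uncoupler. Your dozen probably belong to the minority that stay fresh-looking, and the shape filter would silently discard the rest.

Use 20 µM (S)-nitro-blebbistatin, which holds both length and spindle fraction. Regular blebbistatin near 6.5 µM holds length with a small loss of spindles, but adds fluorescence that disturbs FRET. Seed on laminin with drug and 10% serum, incubate for four hours at 37°C, then replace with serum-free medium plus drug and vector. Rinse the drug away before the sensor readout.

This has not worked uniformly across labs, so devote your first few isolations to checking it. Give each one wells with each drug and wells with none. Scan random, wide fields at 0 and 40 hours with the shape filter off. Export total cells per field, 100 × elongated cells / all cells, and midline lengths, noting whether those lengths include round cells. Choose your medium on all three outputs.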